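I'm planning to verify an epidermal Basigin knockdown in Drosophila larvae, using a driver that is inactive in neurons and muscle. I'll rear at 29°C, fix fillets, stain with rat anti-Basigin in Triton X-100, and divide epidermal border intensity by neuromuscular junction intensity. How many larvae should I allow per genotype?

The obvious worry is knockdown in your reference junctions, but your driver's specificity answers that. More troubling is that you equate lost binding with lost protein, when a probe also fails wherever its site is buried. Some tagged proteins slip through purification columns despite being present and soluble, possibly because their tags are inaccessible.

Epidermal Basigin escapes this antibody when fixation comes first, though nobody knows whether burial is the reason. Junctions remain reassuringly bright, provided you use the Tween-20 this antibody reportedly needs. Even then, both genotypes would give ratios near zero, and no number of larvae would reveal the knockdown.

Run a pilot with the order reversed. Put the primary on unfixed fillets for 15 minutes, at 1:100 in saline alone. Rinse three times, fix in 4% paraformaldehyde for 18 minutes, and switch from Triton to Tween-20 thereafter. Once control larvae show clear epidermal borders, use their animal-to-animal variation to choose your sample size.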